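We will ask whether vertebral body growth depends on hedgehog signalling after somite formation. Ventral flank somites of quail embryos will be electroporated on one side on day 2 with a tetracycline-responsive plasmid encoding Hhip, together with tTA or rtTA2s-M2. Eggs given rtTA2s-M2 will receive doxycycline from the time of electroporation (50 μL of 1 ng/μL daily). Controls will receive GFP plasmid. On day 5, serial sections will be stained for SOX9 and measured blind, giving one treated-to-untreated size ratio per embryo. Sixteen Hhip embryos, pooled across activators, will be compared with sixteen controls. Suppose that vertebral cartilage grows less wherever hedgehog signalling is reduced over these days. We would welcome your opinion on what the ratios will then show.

The Hhip embryos should show treated-to-untreated ratios below those of the GFP controls, which should lie near 1. Hhip sequesters hedgehog ligand, and the ventral somite supplies the vertebral body, so less SOX9-positive cartilage should form on the electroporated side.

Pooling the activators could mislead if they acted over different periods or in opposite directions. Here, however, tTA is active without doxycycline and rtTA2s-M2 receives it from electroporation onwards, so both drive Hhip over essentially the same three days. Unequal induction could affect the size and spread of the reduction, but would not reverse it. The doxycycline dose is only 50 ng daily and reaches both sides of each embryo. The pooled comparison is therefore reasonable.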